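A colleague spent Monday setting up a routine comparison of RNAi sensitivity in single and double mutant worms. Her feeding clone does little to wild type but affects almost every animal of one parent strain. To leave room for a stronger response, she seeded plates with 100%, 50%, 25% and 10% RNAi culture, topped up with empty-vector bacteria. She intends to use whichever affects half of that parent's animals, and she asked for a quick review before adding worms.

I would reseed before going further. A clone this weak may only just carry the parent past its phenotypic threshold, so the entire decline could fall between her first two plates. She should match culture densities and use 100%, 85%, 75%, 67% and 50%, going lower only if the response stays high. She can also drop the halfway target. The strongest mixture affecting roughly 5–20% of that parent leaves plenty of room to see enhancement. Such steepness is not well documented across clones, but these plates will show whether it applies to hers.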